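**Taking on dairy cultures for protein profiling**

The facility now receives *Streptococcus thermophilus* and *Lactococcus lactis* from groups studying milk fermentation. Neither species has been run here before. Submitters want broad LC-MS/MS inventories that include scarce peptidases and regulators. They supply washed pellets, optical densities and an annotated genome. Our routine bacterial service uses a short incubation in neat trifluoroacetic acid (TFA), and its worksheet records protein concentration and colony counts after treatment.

A bacterial extract can be sterile and rich in protein yet give poor proteome coverage. TFA serves *Bacillus* well, for example, but in *Staphylococcus aureus* it can cut peptide identifications by more than half relative to bead-beating. Little is known about how widely this applies, so qualify each new organism by its own identifications.

1. **Make six pellets of 2 OD units from one culture.** A shared source keeps biological variation out of the comparison.
2. **Extract three with acid.** Use 50 µL of TFA at 55 °C for 5 minutes, followed by 450 µL of 2 M Tris base, and digest as usual. Avoid extra heat, which promotes hydrolysis.
3. **Disrupt three mechanically as the benchmark.** Heat each in 500 µL of 2% SDS (95 °C, 10 minutes). Run three 45-second cycles with 0.1 mm silica beads at 6.5 m/s, allowing 90 seconds between them. Remove debris at 10,000 × g for 5 minutes.
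4. **Remove the SDS, which interferes with digestion and analysis.** Capture 20 µg of protein on 150 µg of SP3 beads in 70% ethanol. Give three 80% ethanol washes and one acetonitrile wash. Reduce, alkylate and digest with trypsin (1:50, 37 °C, overnight).
5. **Acquire equal peptide amounts identically, and search without match-between-runs.** Sharing identifications between files can disguise the gap you are measuring.
6. **Score fully cleaved peptides, quantitative precision and coverage.** These results decide the method. To obtain coverage, divide the number of proteins with at least two peptides by the number of protein-coding genes. Reaching the typical 35–55% does not excuse trailing the benchmark.
7. **Approve TFA only where depth is similar.** It is then the quicker, cheaper option. Otherwise, register bead-beating for that strain.
8. **Document inactivation independently.** Good coverage does not prove killing, and any spores in a sample may survive beating.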